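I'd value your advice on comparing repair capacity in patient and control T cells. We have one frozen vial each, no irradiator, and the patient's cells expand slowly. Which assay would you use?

I'd measure γH2AX resolution by flow after a bleomycin pulse in unexpanded cells, which avoids confounding from their different growth rates.

1. Thaw both vials together and rest overnight, saving some cells for expansion.
2. Treat about 100,000 cells per sample for one hour, then wash thoroughly. Titrate on spare donor cells first, starting around 10 µg/ml.
3. Fix at 0, 2, 6 and 24 hours, with untreated controls.
4. Stain for viability before fixing, then CD3, cleaved caspase-3, γH2AX and DNA. Compare the fraction of peak signal remaining in live G0/G1 cells.

If cells are scarce or you suspect a subtle defect, count γH2AX/53BP1 foci instead. Add more healthy donors if possible, since one control can't define normal.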